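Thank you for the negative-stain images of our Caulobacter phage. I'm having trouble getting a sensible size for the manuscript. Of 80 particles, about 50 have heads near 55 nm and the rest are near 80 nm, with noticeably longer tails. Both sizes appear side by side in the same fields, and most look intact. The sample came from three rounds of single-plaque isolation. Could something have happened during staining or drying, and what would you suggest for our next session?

The most likely explanation is that your sample contains two different phages, which can happen even after three rounds of plaque isolation. Drying can flatten heads and enlarge them somewhat, but it would not produce two distinct classes of intact particles with longer tails on the larger ones. Going from 55 to 80 nm is also roughly a threefold increase in volume, so please don't average them.

The second phage could have been carried through the plaque picks, introduced during amplification, or released from a prophage in your host. One phage making two head sizes is possible, but fits the different tails poorly.

Here is what I would suggest:

1. Plot head diameter against tail length from the existing images, using only intact particles and measuring the whole tail, since a contracted sheath can mislead. Two clusters, especially with different tail widths or tips, would support a mixture.
2. Plate the stock to well-separated plaques and pick several of each appearance, trying other hosts if the two won't separate. Purify them three more times and grow small lysates from a fresh host colony, keeping the original stock.
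3. Prepare an uninfected host supernatant, concentrated in the same way, plus a mitomycin C-treated culture (try 0.5 to 1 µg/mL). Matching particles in either would implicate a prophage and call for a different propagation strain.
4. Sequence the current stock if you can, or reassemble existing reads de novo and check every well-covered contig for a second genome. If there are two, compare their tape measure genes. Gene length roughly scales with tail length, so similar ratios provisionally match each genome to its particle, provided the tails differ by clearly more than your measurement scatter.
5. Bring the new lysates, host controls and original sample to the session, ideally at 10⁹ to 10¹⁰ PFU/mL or higher for the phages. We can stain them all with 2% uranyl acetate and image at one calibrated magnification, adding a phosphotungstate grid of the original as a check on staining.

If both types persist, a CsCl gradient may separate them for imaging and plating. For the manuscript, confirm that the new stock has one genome and one particle type, then measure at least 30 intact particles and report head and tail dimensions as mean and standard deviation, stating the stain. Any growth or host range results from the mixed stock need repeating before you assign them to one phage, since either could have produced them.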